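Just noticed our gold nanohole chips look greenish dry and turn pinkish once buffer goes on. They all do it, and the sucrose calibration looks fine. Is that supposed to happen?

Yes, that's normal, and it's a good sign. The colour comes largely from plasmon resonances, whose wavelengths depend on the refractive index next to the gold. Replacing air (1.00) with buffer (about 1.33) moves them to longer wavelengths, changing the mix of light that reaches your eye. The exact colours depend on hole spacing, viewing angle and whether you're seeing transmitted or reflected light.

Since every chip does it and the sucrose calibration is fine, carry on. Just take your baseline in running buffer once the signal has settled, and don't expect to see a colour change on binding, as those shifts are usually far too small.

The effect also gives you a handy wetting check. A patch that stays green under buffer probably has air trapped on it, which a flush with degassed buffer usually clears.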